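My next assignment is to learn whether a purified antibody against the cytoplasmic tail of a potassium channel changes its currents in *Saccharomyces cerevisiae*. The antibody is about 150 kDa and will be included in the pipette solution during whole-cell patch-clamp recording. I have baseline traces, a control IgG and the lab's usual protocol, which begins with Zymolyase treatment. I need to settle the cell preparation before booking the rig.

Large proteins complexed with Xfect can enter intact baker's yeast about as well as they enter spheroplasts. That makes wall digestion wasted effort when its only purpose is to help peptide-carried cargo in from the medium. For that job, I would keep the wall and compare salt-free MES with PBS at early and mid-log phase.

My antibody, though, arrives through the patch pipette. No carrier or uptake step is involved, and the glass has to seal against bare plasma membrane. A wall physically prevents that seal, whatever the cargo's size. The usual preparation is right.

I'll digest with Zymolyase, keep the spheroplasts osmotically supported, and choose cells with clean, exposed membranes. I'll retain our recording solutions, since their ions are needed for the currents I'm measuring. After forming a gigaohm seal and breaking in, I'll record immediately and repeat the same voltage steps while antibody diffuses into the cell. Interleaved recordings with control IgG will distinguish a specific effect from ordinary rundown, and I'll monitor access resistance throughout. I can book the rig with the protocol unchanged.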